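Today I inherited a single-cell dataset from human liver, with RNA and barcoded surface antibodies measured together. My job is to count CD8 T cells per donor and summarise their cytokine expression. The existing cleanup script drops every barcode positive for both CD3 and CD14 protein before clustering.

That filter could delete real T cells. Some liver CD8 cells apparently acquire CD14 from myeloid neighbours and are potent cytokine producers, so I would understate numbers and function unevenly across donors. I will identify CD8 cells first, keep CD14 as a separate measurement, and judge doublets by broad myeloid transcription and library size. Acquired protein needs no CD14 transcript. Then I will report totals and both subsets. Reports of their abundance conflict, so I must measure our fraction above antibody background and check it by flow on fresh tissue.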